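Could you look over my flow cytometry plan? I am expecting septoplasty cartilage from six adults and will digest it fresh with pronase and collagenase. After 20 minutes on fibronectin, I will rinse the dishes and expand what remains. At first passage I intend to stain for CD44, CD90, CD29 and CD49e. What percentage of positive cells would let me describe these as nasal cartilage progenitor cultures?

No percentage from those dishes alone would support that description. Most septal cells are CD44 and CD90 positive by first passage even without selection, so your most important addition is an unsorted comparison.

1. Stain some of each fresh digest. Expect CD29 on around two thirds of cells and CD49e on under 1%, although the enzymes might be masking CD49e.
2. Reserve unsorted cells before plating, and save the rinse as your unattached fraction.
3. Count what sticks, including a BSA-coated well to gauge nonspecific adhesion. Expect around half on fibronectin, far too many for a rare subset.
4. Grow all three populations alike, then stain them with identical harvesting, gating and instrument settings.

A shift common to all three points to culture. One confined to attached cells could come from selection or from contact with fibronectin. This procedure does not behave alike in every lab, so also compare growth and matrix production yourself.

Call your cultures "fibronectin-adherent septal cells", and make no enrichment claim from CD44 or CD90 positivity.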